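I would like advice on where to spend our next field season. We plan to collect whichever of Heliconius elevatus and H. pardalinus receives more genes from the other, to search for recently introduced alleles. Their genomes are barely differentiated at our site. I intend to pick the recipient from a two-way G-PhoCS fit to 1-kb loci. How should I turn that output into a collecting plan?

First establish whether you can identify a recipient. In these butterflies, repeated G-PhoCS fits disagree on amount and direction above roughly one effective migrant per generation, so a random seed could choose your target.

Fit three times with different seeds. For each fit and direction, multiply the migration rate M by the recipient's θ and divide by four to get Nm. Above about 1, favour one species only if the fits agree and matched simulations recover one-way flow without making equal exchange look lopsided. Otherwise, record high gene flow of unresolved size and direction, and collect both species equally.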